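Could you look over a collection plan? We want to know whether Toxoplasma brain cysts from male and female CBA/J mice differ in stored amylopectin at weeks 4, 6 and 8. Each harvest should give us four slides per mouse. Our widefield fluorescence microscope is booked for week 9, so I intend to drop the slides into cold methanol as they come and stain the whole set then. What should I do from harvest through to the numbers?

Replace the methanol with 30 minutes of fixation in 4% paraformaldehyde in phosphate-buffered saline (PBS), followed by storage in PBS at 4 °C. You will read amylopectin by periodic acid–Schiff (PAS) fluorescence, which comes out weaker in cysts fixed and kept in freezer methanol. Relative patterns persist, but both sexes would appear to carry less amylopectin at set cutoffs. The granules do not dissolve in water, so the usual argument for alcohol carries little weight.

Then proceed as follows.

1. Divide an early preparation between short and long storage. Nobody has established how long slides last in PBS, and yours will differ in age by a month.
2. Try Schiff reagent at 1:4, 1:10 and 1:20 on spare slides to check dynamic range.
3. Before staining, digest one slide overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. It should lose most of its signal relative to a buffer-only partner.
4. Rinse all slides three times in tap water and apply 0.5% periodic acid for exactly 5 minutes.
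5. Apply Schiff reagent for exactly 10 minutes in the dark, diluted 1:10 in tap water unless your pilot favors otherwise. Rinse ten times in tap water.
6. Mark the walls with fluorescein-conjugated Dolichos lectin.
7. Photograph the central plane of about 30 random cysts per sex and week in the red channel. Use a single exposure that leaves the brightest unsaturated.
8. Bin the pixels, starting with 8-bit cutoffs of 10, 25 and 50. Adjust these to your histograms once, then divide each bin's count by the cyst's total.

Reserve separate slides for antibodies or nuclear counts, which PAS compromises. Finally, don't compromise by using paraformaldehyde and then methanol. The evidence is qualitative, and it is unknown whether fixation or storage causes the loss.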